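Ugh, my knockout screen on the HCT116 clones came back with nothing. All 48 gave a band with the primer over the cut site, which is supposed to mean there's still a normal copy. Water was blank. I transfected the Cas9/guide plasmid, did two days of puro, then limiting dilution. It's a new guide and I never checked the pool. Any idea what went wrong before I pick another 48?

Don't pick more or throw these out yet, because you may already have knockouts. Cas9 often makes indels of just one or two bases, and under standard PCR conditions a primer over the cut site can still amplify those, so a band doesn't prove there's a normal copy.

Amplify 400 to 700 bp around the site from a dozen clones, parental cells and any leftover pool, then Sanger sequence and analyse with ICE or TIDE. If you see indels, sequence the remaining clones, keep those with only frameshift alleles, and confirm by western blot. Clones with three or more alleles are probably mixed and worth recloning.

If everything is wild type, suspect a weak guide or failed selection. Two days of puro can leave untransfected survivors, so check that your dose, usually 1 to 2 µg/ml, clears a mock well in that time. If it does, sequence the plasmid's guide insert and check that the target and PAM match your parental trace. If you see plenty of edits but always an intact or in-frame allele, check DepMap in case the gene is essential.

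If you do need another round, test two or three guides against an early shared exon, switching to RNP if transfection is poor. Sequence the pools, freeze some of each, and only clone from one with at least 50% indels. Before reusing the PCR screen, try hotter annealing and lower MgCl₂ (about 0.8 to 1.0 mM, in magnesium-free buffer) to curb mismatched priming. What works varies between labs, so check that parental DNA amplifies while a sequenced clone with only 1 bp indel alleles stays blank.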